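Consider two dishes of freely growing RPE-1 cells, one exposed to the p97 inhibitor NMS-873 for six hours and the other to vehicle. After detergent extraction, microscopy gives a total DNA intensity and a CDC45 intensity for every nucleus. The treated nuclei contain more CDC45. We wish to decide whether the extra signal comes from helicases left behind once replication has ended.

Most people would first compare DNA histograms. However, occupancy at each DNA content is roughly cell flux divided by speed. Broad stalling, which p97 inhibition apparently causes, lowers both together, leaving occupancy unchanged.

To recover speed, we need displacement over time. Mark replicating cells with EdU before dosing, wash, and fix dishes immediately, midway and at six hours. Among undivided marked nuclei, the replicated fraction is x = (mean DNA − G1 peak)/(G2 peak − G1 peak), so Δx measures progress. If Δx falls short of an advancing vehicle control, stalled forks may contribute CDC45, even at equal DNA content.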